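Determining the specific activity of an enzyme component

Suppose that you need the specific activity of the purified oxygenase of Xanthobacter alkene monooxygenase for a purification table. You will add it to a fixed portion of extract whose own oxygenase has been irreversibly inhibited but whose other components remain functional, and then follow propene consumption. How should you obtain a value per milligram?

Rates in such mixtures need not increase with added enzyme. Iron-deficient Rhodococcus isoprene oxygenase restores inactivated lysate at about 0.1 mg per mg of lysate protein, yet gives a lower total rate at 0.25. Spare oxygenase may trap scarce partners, or molecules without iron may compete for them. The Xanthobacter protein could respond differently, so assay duplicates at 0, 0.025, 0.1 and 0.25 mg per mg in equal volumes, extending upward while rates rise. Subtract the zero-dose rate, divide by the milligrams added, and tabulate only values from the range where net rate is proportional to dose.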